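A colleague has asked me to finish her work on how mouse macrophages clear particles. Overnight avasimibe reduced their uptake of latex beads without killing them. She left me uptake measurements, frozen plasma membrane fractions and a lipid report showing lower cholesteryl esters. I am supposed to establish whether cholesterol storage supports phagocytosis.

Such data can arise when one drug lowers esters through SOAT while changing membranes through another enzyme. Avasimibe suppresses glucosylceramide synthase in activated human T cells, though I can't assume that for macrophages. I'll measure hexosylceramide and ceramide in her fractions and see whether their ratio falls relative to vehicle. Then I'll repeat uptake, adding pactimibe at matched ester depletion and, separately, the selective synthase inhibitor eliglustat. D-PDMP is too unselective to decide this. Reproduction by eliglustat alone favours the synthase, while reproduction by pactimibe alone, with steady sphingolipids, favours storage.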